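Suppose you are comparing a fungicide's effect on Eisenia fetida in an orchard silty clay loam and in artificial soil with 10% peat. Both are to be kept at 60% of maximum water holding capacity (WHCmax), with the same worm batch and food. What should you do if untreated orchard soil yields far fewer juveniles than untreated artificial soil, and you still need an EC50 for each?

These counts come from two soils holding water at different suctions. Artificial soil reaches pF 1.6 (−40 hPa) near 55% of WHCmax, while natural soils can need 65–80%. High suction curbs breeding in other earthworms, so it is a possible cause here, but E. fetida may do just as well at 60%.

Set both soils to pF 1.6, which normally supports valid controls. Measure a retention curve on soil packed as in your vessels, and convert volumetric water content at pF 1.6 to a weight basis by multiplying by water density over dry bulk density. Lacking a curve, start the orchard soil near 75% and adjust to −40 hPa by tensiometer, although this shortcut has not been validated.

To diagnose the shortfall, run eight untreated vessels at each of 60% and pF 1.6 beside artificial soil, sharing worms and food. A gain at pF 1.6 beyond replicate scatter means 60% was too dry. If counts fall, or both lag badly, examine aeration, compaction, pH and contamination. If both do equally well, still run the fungicide comparison at pF 1.6, since moisture may affect uptake.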